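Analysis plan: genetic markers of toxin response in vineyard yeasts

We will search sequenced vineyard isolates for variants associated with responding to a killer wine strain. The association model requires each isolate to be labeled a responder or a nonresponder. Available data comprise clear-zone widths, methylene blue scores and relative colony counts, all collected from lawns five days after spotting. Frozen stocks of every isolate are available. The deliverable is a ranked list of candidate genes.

Apparent negatives will be retested before modeling. The existing measurements capture only inhibition and death, so isolates that survive but elongate would be mislabeled, distorting the associations. We will spot the producer beside its confirmed cured derivative and, because timing is poorly established, incubate until a known halo-forming pair shows its white ring. Using fixed shape criteria, we will calculate elongated-to-normal cell ratios beside both spots and in distant lawn. Elongation specific to the producer will be modeled as a separate trait. Nonresponders must lack inhibition, death and shape change, with working controls.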